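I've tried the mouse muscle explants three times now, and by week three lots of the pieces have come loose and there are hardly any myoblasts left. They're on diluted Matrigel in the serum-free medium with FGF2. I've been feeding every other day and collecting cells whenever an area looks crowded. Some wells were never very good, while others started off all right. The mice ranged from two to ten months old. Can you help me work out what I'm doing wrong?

My best guess is that the Matrigel is wearing out. A thin coat degrades over three weeks, each collection removes more, especially if you use enzyme, and serum-free medium does little to replace it. That would explain both the loose pieces and the fading wells. Move the pieces to fresh coating at every collection, and replate the harvested cells on fresh coating too.

The wells that were never good probably had poor initial attachment. Thaw Matrigel on ice, dilute it in cold medium, and coat for an hour at 37°C, using about 1:10 for explants. Cut pieces to 1 to 2 mm, let them settle for an hour or two with barely any medium, top up gently, and leave them for three days. After that, change half the medium down the wall.

You may also be losing myoblasts to differentiation, since they start fusing when crowded. Collect at about 50 to 60% local confluence, and add fresh FGF2 at 5 to 10 ng/mL with each feed, because it decays quickly at 37°C. Three weeks is also fairly long for these explants, so take your main crop in the first two and expand that. Age may add some variability, but ten-month-old muscle should still yield myoblasts.

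For the next attempt, use one mouse of about two months and compare three sets of wells: your current routine, transfer to fresh Matrigel at each collection, and transfer plus 20% FBS. If transfer alone fixes it, it was the surface. If only the serum wells thrive, your medium is falling short. Look at what remains, too, since long multinucleated tubes mean differentiation, while broad, flat cells negative for desmin suggest fibroblasts. Preplating harvests on uncoated plastic for 30 to 45 minutes removes many of those.

Meanwhile, put today's loose pieces on fresh Matrigel, as outgrowth within a week would show they're still usable. If explants stay unreliable, switch to a collagenase and dispase digest.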